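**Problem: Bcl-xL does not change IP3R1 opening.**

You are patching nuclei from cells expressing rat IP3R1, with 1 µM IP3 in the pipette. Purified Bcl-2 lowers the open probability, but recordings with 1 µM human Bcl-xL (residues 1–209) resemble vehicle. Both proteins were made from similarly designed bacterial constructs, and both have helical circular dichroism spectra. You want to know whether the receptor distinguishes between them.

Repeat the recordings with full-length Bcl-xL, residues 1–233. Your construct lacks the C-terminal membrane anchor. Purified Bcl-2 can inhibit IP3R1 without its anchor, but Bcl-xL appears to need its own, so matching designs can create false selectivity. A helical spectrum cannot exclude this, because the truncation folds well.

Before patching, verify the new protein by intact mass. E. coli can clip the tail without an obvious change on SDS-PAGE. If that happens, purify from inclusion bodies.

Next, titrate 8–500 nM protein against dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Expect a few tens of nanomolar to halve the release seen without Bcl-xL.

Then compare 0.1, 0.3 and 1 µM full-length protein with vehicle, your old construct and anchorless Bcl-2. Keep IP3 submaximal, since strong activation hides inhibition. If the shortened Bcl-xL is the only inactive protein, your assay requires the anchor. Full-length K87D that still works on liposomes should leave opening near baseline. Evidence for the anchor requirement is limited, so this direct comparison matters.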